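Reading "no protein detected" as "none possible" misjudges splice-site mutants. Their coding sequence survives, and a mutant that blots blank in one cell type can give a band in another, possibly through residual splicing.

Similarly, a mutation that abolishes pairing between proteins may fail to disarm the same motif fused on as a tail, probably because tethering keeps it concentrated beside its target. Both small changes get mistaken for complete removal.

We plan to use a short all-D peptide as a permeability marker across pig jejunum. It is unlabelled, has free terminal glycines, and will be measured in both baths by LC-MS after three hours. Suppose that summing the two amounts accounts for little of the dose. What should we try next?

This accounting also presumes that a disabled process contributes nothing, though a remnant can matter.

| Modification | What may persist |
|---|---|
| Splice mutation | Protein production |
| Tail mutation | Binding |
| D-substitution | Digestion |

Digested marker would be wrongly scored as retained in tissue.

Look for fragments next. Glycine has no mirror form, so these ends can still be clipped, and the half-life may be merely double the L form's. Findings vary among labs, so time the decay of both forms. Monitor loss of either glycine and of both, expecting that the leading product may switch. Fragments rising as the parent falls would distinguish digestion from uptake or adsorption alone.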